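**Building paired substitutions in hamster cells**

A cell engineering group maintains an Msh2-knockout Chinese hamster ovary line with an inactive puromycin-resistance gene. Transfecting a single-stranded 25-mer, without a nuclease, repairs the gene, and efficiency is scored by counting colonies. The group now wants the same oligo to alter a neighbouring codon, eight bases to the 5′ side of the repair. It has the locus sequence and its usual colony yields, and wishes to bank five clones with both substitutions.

Selection guarantees only the repair. The first six to eight nucleotides of an ordinary oligo are usually discarded, apparently by an endonuclease acting after annealing. Any cut between the substitutions loses the outer one while still allowing a resistant colony.

1. Number the oligo from its 5′ end. Place the repair at position 13 as a locked nucleic acid (LNA). The codon change then falls at position 5 and remains ordinary DNA.
2. Make the three linkages immediately 3′ of that change phosphorothioate, namely 5–6, 6–7 and 7–8. Leave all others as phosphodiesters. This step matters most, and can turn double edits from a small minority into a large majority. Phosphorothioates at the 5′ terminus give no gain. A block between positions 8 and 11 gives only partial rescue, probably because cleavable bonds remain next to the change. A terminal LNA or acridine raises colony numbers but barely affects retention.
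3. Check the orientation before ordering. A change in the 3′ arm faces exonuclease trimming instead and should itself be an LNA, with no additional LNA further out, which sharply reduces editing.
4. Transfect protected and unprotected oligos in parallel. Plate generously, since a 5′ mismatch lowers yield even without mismatch repair.
5. For each oligo, measure resistant colonies per cell and sequence a sample to find p, the fraction with both changes. Compare the products of these two quantities.
6. Choose n colonies so that Binomial(n, p) reaches five with 95% probability. This requires seven when p is 0.9, ten at 0.7, and about eighty near one in ten. With good protection, sequence about ten and keep spares.

The placement rule rests on one mutation position at one mouse reporter, so the hamster pilot must supply p. Do not assume that it extends to repair-proficient cells or to donors at nuclease-induced breaks.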